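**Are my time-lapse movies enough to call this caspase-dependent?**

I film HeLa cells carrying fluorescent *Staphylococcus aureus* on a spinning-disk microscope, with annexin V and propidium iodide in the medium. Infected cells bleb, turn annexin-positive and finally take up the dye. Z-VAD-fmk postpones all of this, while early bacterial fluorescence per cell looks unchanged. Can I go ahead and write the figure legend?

You can report the delay, but its cause remains open. Z-VAD-fmk also inhibits the bacterial protease staphopain A, which promotes exactly that sequence. Early replication doesn't need the enzyme, so unchanged fluorescence excludes nothing here. The inhibition is known from purified protein, and its importance in cells is uncertain.

Film wild-type, staphopain A-deficient and complemented infections with and without drug, long enough for mutant-infected cells to die. Rescue in the mutant indicates another target. Its absence could mean direct inhibition or downstream caspases, so also film caspase knockouts.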